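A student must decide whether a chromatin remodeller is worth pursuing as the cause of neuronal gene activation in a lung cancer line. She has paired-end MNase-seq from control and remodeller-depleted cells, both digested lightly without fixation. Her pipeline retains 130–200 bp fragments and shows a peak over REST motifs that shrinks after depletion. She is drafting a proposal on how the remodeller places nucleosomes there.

A quick reading could mistake reduced REST protection for nucleosome loss.

1. Why is the peak ambiguous? Bound REST sites can generate 122–137 bp fragments, overlapping her filter.

2. How should she reanalyse? She should profile flanking nucleosomes at 162–188 bp, skip the 138–161 bp core class, and follow 122–137 bp independently. Evidence across labs is inconsistent, so she should confirm the boundaries on a length-by-position plot of control sites.

3. What must precede her proposal? She needs H3 ChIP following light and heavier digestion to test for histones, and REST ChIP in both conditions to test for departure.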